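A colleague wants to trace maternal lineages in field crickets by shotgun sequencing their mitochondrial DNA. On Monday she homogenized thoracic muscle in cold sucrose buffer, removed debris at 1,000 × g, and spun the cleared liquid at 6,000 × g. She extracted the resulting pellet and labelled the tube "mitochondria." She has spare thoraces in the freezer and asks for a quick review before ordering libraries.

Repeat the preparation, but save the liquid above the 6,000 × g pellet, spin it at 13,000 × g, and extract what comes down. Give each spin 10 minutes at 4 °C.

Her label assumes that the debris spin removed the nuclear DNA. In moth thorax, plenty stays suspended and then sediments at 6,000 × g, so sequencing that fraction should offer no advantage over whole tissue. The middle spin is useful for getting rid of this material. Going straight to top speed would probably mix it into the mitochondria.

These forces rest on one moth species, so she should calibrate them for crickets. She can divide cleared homogenate among middle spins of 2,000, 4,000, 6,000 and 8,000 × g, finishing each supernatant at 13,000 × g. For every pellet and some unspun homogenate, she should run qPCR on a single-copy nuclear gene and a mitochondrial gene and calculate ΔCt = Ct(nuclear) − Ct(mitochondrial). Enrichment is 2^(ΔCt of pellet − ΔCt of homogenate). The most enriched final pellet with sufficient DNA should go to pilot sequencing, since qPCR can overstate the gain.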